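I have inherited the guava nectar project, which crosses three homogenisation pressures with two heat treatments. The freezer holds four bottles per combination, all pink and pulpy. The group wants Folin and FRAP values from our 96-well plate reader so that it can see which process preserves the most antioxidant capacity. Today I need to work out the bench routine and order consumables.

My instinct is to clear everything once and run the reactions in the wells, since pulp scatters light. But pulp probably holds reactive compounds even after solvent extraction. Removing it early could cost a fifth to a third of the Folin signal and a tenth to a third of FRAP. A fast spin is likely to lose as much as a membrane. Homogenisation changes the particles too, so uneven losses could pass for a treatment effect, and no single multiplier would repair that.

The colour therefore has to develop with the pulp present. I will react in tubes and use the plate only for reading.

1. I will sonicate 1 mL of nectar with 4 mL of ethanol for 30 minutes.
2. I will vortex before every dilution and transfer so that the fines come along.
3. Each cloudy aliquot gets its full incubation. I will stagger the starts, because filtering is slow and reaction times must match.
4. Only then will I filter through 0.22 μm Nylon 66, load equal volumes and read a few wells at a time, at 760 nm for Folin and 593 nm for FRAP.
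5. Standards and reagent blanks take the same route. My concentration is dilution factor × (blank-corrected absorbance − intercept)/slope.

Support for this order is narrow, and I cannot assume it carries over to guava. I will split extracts from the mildest and harshest processes and calculate 100 × (1 − cleared-first result/cleared-last result). I also want reacted standards read with and without filtration to reveal dye binding, a filtered sample blank lacking colour reagent, and two dilutions that agree. Matching wells or a recovered soluble spike would tell me nothing about discarded pulp.

If the gap is negligible, I can clear first. If the workload forces that anyway, I will spin everything gently, filter it and label the results as the clarified fraction. Either way, guava's ascorbate will contribute to my Folin values.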